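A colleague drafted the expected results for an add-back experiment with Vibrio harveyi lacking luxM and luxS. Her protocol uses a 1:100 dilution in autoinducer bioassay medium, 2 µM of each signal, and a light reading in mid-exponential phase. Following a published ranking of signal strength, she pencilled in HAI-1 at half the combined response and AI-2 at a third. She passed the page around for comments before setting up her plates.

Lower the HAI-1 prediction to roughly 0.1% of the AI-2 value, and use a log scale. A ranking obtained under other conditions may reflect a different blend of signals, and here it could overstate HAI-1 a hundredfold or more. Unoccupied receptors go on phosphorylating the common relay, while even bound LuxN retains some kinase activity. LuxR can thus stay too low for appreciable light.

The draft most needs an account of what the cells will encounter when she reads them. Their remaining synthase, CqsA, makes CAI-1, which builds up chiefly near stationary phase. Her early HAI-1 wells should therefore behave like the dark luxS cqsA mutant, whose only signal is HAI-1. Bright wells in an overnight assay may contain two signals. She can settle doubts about timing by sampling culture fluid during growth and applying it to signal-specific reporters. She should not substitute ratios from exoprotease or purified kinases, because those do not predict luminescence.

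I would make four changes at the bench.

1. Replace the single dose with a grid of both signals, including zero and covering 0.1–25 µM. AI-2 should plateau beyond about 5 µM. At 0.1–0.25 µM AI-2, just 0.1 µM HAI-1 may double the output, and extra HAI-1 is unlikely to help.
2. Express each response as R, the blank-corrected light divided by optical density. Claim synergy only if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).
3. Confirm that the stock is D-HAI-1, as the L-isomer is essentially inactive. Judge its activity by the boost to low AI-2.
4. Add a late reading, and test a triple synthase mutant with and without supplied CAI-1.

Laboratories disagree on the strength of HAI-1 alone, and the CAI-1 explanation is an inference, so she should verify the gap on a pilot plate. It should not be assumed for overnight cultures, spent-medium additions or receptor mutants.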